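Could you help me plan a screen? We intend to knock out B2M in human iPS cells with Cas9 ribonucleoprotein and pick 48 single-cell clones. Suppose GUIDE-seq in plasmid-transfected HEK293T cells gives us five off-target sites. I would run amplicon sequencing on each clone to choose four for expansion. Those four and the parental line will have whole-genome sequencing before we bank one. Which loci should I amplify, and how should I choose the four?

Most people would start with the target and the five GUIDE-seq sites, and that is the right screen for you.

Such a short list causes trouble when it is the basis for calling a guide specific. In a pool of edited CD34+ cells, for instance, the cell-line hits can all be negative while rare indels sit at predicted sites that nobody sequenced. Your finalists, however, are clones that will have their whole genomes read. An indel on one allele of a founding cell should appear in about half the reads at a diploid locus, whether or not any assay nominated it. Your amplicons only have to keep you from expanding obviously poor clones.

1. Design primers for B2M and the five sites, placing each expected cut well inside the read. Confirm that each pair gives a single product from parental DNA.

2. Split each clone, keeping one portion frozen and extracting DNA from the other.

3. Amplify all six loci from the 48 clones and the parent, with a no-template control. About a thousand reads per amplicon is ample for clonal genotypes.

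4. Align the reads and compare each clone with the parent, so that existing variants are not counted as edits.

5. Set aside clones whose allele proportions suggest a mixed colony, along with any that have a new indel at one of the five sites.

6. From the remainder, choose four with frameshifts in both B2M alleles. Prefer two distinguishable alleles, since an apparent homozygote may conceal a large deletion. Confirm loss of surface HLA class I by flow cytometry.

7. Expand those four and compare their genomes with the parent's as planned, including indels and structural variants, to select the one to bank.

Go ahead and order the six primer pairs.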